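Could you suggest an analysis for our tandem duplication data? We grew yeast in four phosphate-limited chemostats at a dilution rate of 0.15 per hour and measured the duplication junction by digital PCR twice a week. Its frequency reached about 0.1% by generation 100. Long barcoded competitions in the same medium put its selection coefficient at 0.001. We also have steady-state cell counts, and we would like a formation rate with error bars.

The usual first choice is a Wright–Fisher fit with matched effective population size, and that is what I would use. It runs into trouble with strongly favored chemostat variants, around s = 0.1, where the fitted rate absorbs errors in sweep timing and comes out severalfold high. Your coefficient is 0.001. With selection that weak, Wright–Fisher performs about as well as an explicit chemostat model.

1. Convert hours to generations using ln(2)/D, where D is the dilution rate. Yours last about 4.6 hours.
2. Match the effective population size to your vessels, and model mutation, selection and random sampling in each generation.
3. Put a broad log-uniform prior on the formation rate. Let the competitions constrain s, since so small an advantage barely bends a curve over 100 generations.
4. Fit the four vessels individually, and see whether the answers shift with your assumptions about other beneficial mutants.
5. Confirm that the fitted curves follow the measurements, then report each rate and its credible interval as they stand, with no correction factor.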